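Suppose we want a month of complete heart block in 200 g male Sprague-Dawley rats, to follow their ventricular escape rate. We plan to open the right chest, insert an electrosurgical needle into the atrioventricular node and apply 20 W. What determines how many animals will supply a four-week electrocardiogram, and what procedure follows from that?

Usable animals = number operated × fraction surviving × fraction of survivors still blocked.

In these rats, an embedded needle often sticks and causes fatal bleeding, shrinking the second factor. The third does not require penetration, since surface coagulation leaves most blocked at four weeks. It follows that the electrode should stay outside the muscle.

Rest a polished, blunt 0.8 mm tip between the aortic root and its neighboring fat pad, without touching the aorta, and coagulate at 20 W for 5 seconds. Because needles succeed in some labs, estimate both fractions in a small approved pilot, and adopt the tip if both are high.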